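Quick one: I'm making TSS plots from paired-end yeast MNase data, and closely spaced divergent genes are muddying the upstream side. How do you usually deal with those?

I'd split genes by the orientation of their upstream neighbour and plot tandem and divergent promoters separately, flipping minus-strand genes. The upstream signal at divergent promoters is largely the other gene's nucleosome array, blurred by variable spacing.

For one clean average, drop genes with an opposite-strand TSS within about 500 bp upstream and report how many remain. A 1 kb cutoff is cleaner but costs many genes in yeast. To keep everything, use a heatmap sorted by distance to that TSS, or mask each row beyond the midpoint between the two TSSs, using missing values rather than zeros.

Plotting midpoints of 120 to 180 bp fragments and aligning on the +1 dyad will also sharpen the peaks.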